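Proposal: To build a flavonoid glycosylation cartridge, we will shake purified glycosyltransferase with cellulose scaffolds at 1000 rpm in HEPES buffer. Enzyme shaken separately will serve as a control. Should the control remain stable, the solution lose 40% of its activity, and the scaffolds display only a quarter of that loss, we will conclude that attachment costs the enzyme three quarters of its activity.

Review: This inference treats everything that disappears from one place as having arrived in another. A measurement that responds to several processes overstates any one of them, and a control helps only if it reproduces the others. Immunologists face this with qPCR, which may exaggerate how many cell types make an antigen, possibly by also detecting RNA from the noncoding strand. Their usual negative controls would stay clean regardless.

Here the loss combines attachment with any inactivation in the liquid. The bound amount would be overestimated and its performance underestimated. If only 20% actually bound, effectiveness would be one half, and you might redesign an attachment method that works tolerably.

An error that large is realistic. Cellulose scaffolds under agitation can inactivate glycosyltransferase that stays dissolved, even with a fully stable control. Denaturation at the solid surface is suspected but unproven. Please measure both protein and activity in the feed and in the combined supernatant and rinses. A drop in units per milligram would indicate inactivation. After excluding precipitation, calculate yield from the protein removed, and effectiveness by comparing scaffold activity with that protein's original activity. Label the 40% as apparent.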